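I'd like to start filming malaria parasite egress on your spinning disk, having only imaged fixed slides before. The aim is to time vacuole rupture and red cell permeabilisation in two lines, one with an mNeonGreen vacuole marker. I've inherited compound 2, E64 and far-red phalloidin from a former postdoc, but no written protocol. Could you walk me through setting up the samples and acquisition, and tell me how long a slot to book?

Book three hours initially, allowing for warm-up, setup and one 30 minute pilot movie per line, extended if cells are still egressing, or five with repeats. Clear live parasite work with us beforehand.

Leave E64 out of your timing movies. It prevents the final burst, but can also delay both events you want to time and may hide differences between lines. This varies between labs, so check with a separate 60 minute dish containing 50 µM E64, which also shows whether permeabilisation occurs at all.

Assuming P. falciparum, Percoll-purify synchronised late schizonts and culture them in 1 to 2 µM compound 2 for about 4 hours, matched between lines. Just before each movie, wash one aliquot twice in warm medium, noting the time. Resuspend in phenol red-free, HEPES-buffered complete RPMI with phalloidin, starting around 150 nM. Load a sparse monolayer into a sealed, prewarmed coverslip chamber. Start filming about 4 minutes after washout, since egress can begin before 10.

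Use 37°C, a 60x or 100x oil objective, focus lock and one plane. Capture transmitted light, 488 and 640 nm every 2 to 5 seconds, with minimal laser power and 50 to 100 ms exposures. Permeabilisation precedes the burst by only seconds, so if you miss it, report burst time as its upper bound.

A soluble vacuole marker spreads into the red cell at vacuole rupture, and phalloidin labels the cell's rim upon permeabilisation. Score rupture by transmitted light in both lines, with identical illumination, so they are comparable.

Test your inherited reagents first: cells kept in compound 2 should stay arrested, and washed cells without E64 should egress. Afterwards, check an unilluminated field, where more egress would indicate photodamage.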